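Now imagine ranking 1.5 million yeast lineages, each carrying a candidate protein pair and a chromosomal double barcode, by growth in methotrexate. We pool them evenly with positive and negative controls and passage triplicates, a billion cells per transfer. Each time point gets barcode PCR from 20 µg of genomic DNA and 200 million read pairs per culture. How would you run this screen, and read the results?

I'd start by checking whether sampling noise could swamp so many lineages. Each transfer carries about 670 cells per lineage, 20 µg of DNA supplies roughly 500 to 1,000 templates depending on ploidy, and sequencing gives about 130 reads. Together, those imply roughly 10% counting error. Even doubled by extraction and PCR, that is small beside severalfold enrichment, though depleted lineages will rank poorly.

PCR can also swap the halves of double barcodes. This mainly inflates rare pairs whose halves are abundant, and you can estimate it from combinations absent from your library. Split all the DNA across many reactions and keep cycles low.

Assuming this is split-DHFR complementation, methotrexate also selects for resistance unrelated to binding. New mutants should affect few lineages in a short screen, and would not recur across independent barcodes for one pair.

Your design should work as planned. Use defined medium without adenine or thymidine, at a methotrexate dose that separates your controls. Sample at the start and at each transfer, diluting about eightfold for roughly 12 to 18 generations. Run a drug-free pool with matched DMSO to capture solvent effects and construct costs. Fit each lineage's log frequency against generations, weighting by counts and referencing the negatives, then set your threshold from their spread. Flag proteins that score with nearly every partner and retest a selection of hits individually. Read faster growth as more reconstituted DHFR, which reflects abundance and geometry as well as affinity.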